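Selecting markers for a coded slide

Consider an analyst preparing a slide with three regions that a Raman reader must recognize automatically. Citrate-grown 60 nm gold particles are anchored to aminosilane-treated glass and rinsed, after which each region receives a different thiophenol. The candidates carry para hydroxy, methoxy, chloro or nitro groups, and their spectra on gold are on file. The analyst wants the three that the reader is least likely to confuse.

The particles are anchored before any thiol reaches them. In a free suspension, displacing citrate weakens the repulsion between particles, and reporters with strongly positive Hammett constants are preferred because donors such as hydroxy and methoxy cause aggregation. On this slide, attachment to the glass holds the gold in place, so there is no dispersion to protect.

Ordinary spectral selection is therefore correct. Compare all four candidates, take the three with the strongest, least overlapping marker bands, and verify that the reader identifies each coated region.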